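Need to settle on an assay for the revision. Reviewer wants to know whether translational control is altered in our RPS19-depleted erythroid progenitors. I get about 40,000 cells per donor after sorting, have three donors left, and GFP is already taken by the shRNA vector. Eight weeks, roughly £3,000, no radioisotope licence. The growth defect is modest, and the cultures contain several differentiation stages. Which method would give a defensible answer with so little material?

I'd use O-propargyl-puromycin (OPP) labelling with flow cytometry. It measures protein synthesis per cell, so you can compare matched differentiation stages, whereas a bulk assay could mistake delayed maturation for altered translation. A far-red kit and a few antibodies should cost roughly half your budget.

Spend three weeks optimising on spare progenitors or K562 cells at realistic numbers. Let sorted cells recover for a few hours, then give 20 µM OPP for 30 minutes. Stain with a fixable viability dye, CD71 and CD235a, then fix, permeabilise and click with Alexa Fluor 647 azide. Copper damages GFP and PE fluorescence, so use a GFP-compatible picolyl azide kit or an anti-GFP antibody, and test your panel through the whole protocol.

Assuming the 40,000 covers both shRNAs, allow about 15,000 each for control and knockdown. Use the rest for no-OPP and cycloheximide controls (100 µg/ml, added 15 minutes beforehand) and RPS19 qPCR. Cell loss is the main risk, so wash in V-bottom plates with BSA and add distinguishably labelled carrier cells after the pulse.

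Keep to two or three stage gates with at least 500 events each, and check forward scatter, since smaller cells incorporate less. Report the knockdown-to-control ratio of median fluorescence for each donor and stage. Three donors can support a consistent shift but cannot exclude a small one.

OPP measures global synthesis, so an unchanged signal leaves selective effects open. If the reviewer means particular transcripts, prioritise GATA1 protein by flow against its mRNA in matched stages, which is supportive evidence, though protein stability also contributes. Polysome qPCR in an erythroid line such as HUDEP-2 is more direct if you already grow one. I wouldn't stake your last donors on low-input ribosome profiling with this budget and deadline.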